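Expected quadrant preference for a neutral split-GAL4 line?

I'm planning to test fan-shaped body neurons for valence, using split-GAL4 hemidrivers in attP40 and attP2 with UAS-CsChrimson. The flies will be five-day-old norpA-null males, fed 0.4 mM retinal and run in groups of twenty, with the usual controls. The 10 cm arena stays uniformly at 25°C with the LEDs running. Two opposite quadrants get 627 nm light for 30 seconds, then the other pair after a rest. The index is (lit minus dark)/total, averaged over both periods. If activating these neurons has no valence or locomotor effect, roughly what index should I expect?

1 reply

With the neurons assumed neutral, any preference would have to come from some other way of telling lit quadrants from dark ones. Vision is the obvious candidate, because flies are not completely insensitive to bright 627 nm light, and sighted animals can respond to it. Yours lack the phospholipase C needed for normal phototransduction, though. The residual light sensing in norpA nulls can help set the clock, but is unlikely to steer walking within 30 seconds, and cryptochrome barely absorbs red.

Absorbed light also becomes heat, which blind flies could avoid perfectly well. You have said that the arena stays uniformly at 25°C with the LEDs running, so there is no floor gradient to follow, and an animal this small sheds directly absorbed heat quickly at ordinary stimulation intensities.

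Dietary retinal reaches the whole fly, so CsChrimson expressed anywhere else would become functional too. That could matter if leaky expression reached strongly aversive or rewarding neurons, but nothing here suggests it does, and your usual controls would expose an effect of the transgene alone. The landing sites may influence general vigour, yet give a fly no information about which quadrant is lit. Likewise, a favoured side of the arena or a lingering odour counts as lit in one period and dark in the other, so averaging cancels it. The same is true of males that cluster and stay put.

You should expect an index of about zero, and I would be surprised by a sizeable, reproducible departure. Individual groups will scatter considerably. Twenty independent flies choosing evenly give a standard deviation of about 0.22 for one count, or about 0.16 for the average of two independent periods, and social clustering can widen that. A single run at plus or minus 0.2 is therefore unremarkable, while the mean of ten groups should usually fall within about 0.1 of zero. Run the experiment as you have described it.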